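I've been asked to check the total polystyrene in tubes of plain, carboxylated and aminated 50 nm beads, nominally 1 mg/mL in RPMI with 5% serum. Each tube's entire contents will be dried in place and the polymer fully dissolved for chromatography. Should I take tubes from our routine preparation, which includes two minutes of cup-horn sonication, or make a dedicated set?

All three surfaces get the same processing, which could penalise whichever tolerates it least. Indeed, sonication can aggregate aminated beads in this medium while suiting the others, whereas vortexing leaves them mostly single at first. In an uptake assay, that could change how much reaches the cells.

To bias my result, however, clustering would have to affect either what I sample or what I detect. I'm taking everything in the tube and dissolving the beads, and a cluster contains exactly as much polymer as the beads that formed it. The aminated ones may well clump, but their total mass can't change. I'll take the routine tubes and run the assay as written.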